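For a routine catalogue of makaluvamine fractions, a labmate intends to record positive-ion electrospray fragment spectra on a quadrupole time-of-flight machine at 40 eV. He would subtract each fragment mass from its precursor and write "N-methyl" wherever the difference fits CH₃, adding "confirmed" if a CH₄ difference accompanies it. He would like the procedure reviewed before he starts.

The second loss confirms nothing. At those settings, both come from makaluvamine I, a molecule with no methyl group, so his catalogue would confidently mislabel it.

He should begin by recording that compound and an N-methyl counterpart, makaluvamine A for instance, exactly as he will record the fractions. Each catalogue name should then rest on two things: an accurate precursor mass giving the correct formula, and a fragment pattern matching a reference. I would approve the procedure with that change, with N-methylation left open wherever the subtraction is his sole evidence.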